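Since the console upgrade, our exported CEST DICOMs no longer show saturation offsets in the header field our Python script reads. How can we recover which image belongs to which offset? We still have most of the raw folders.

The raw folders are your best source, since the offsets, or the settings that generated them, are usually saved with each scan. First, though, dump one old and one new header with pydicom and compare them, including private tags. The field may simply have moved. If the export is now enhanced multiframe DICOM, look inside PerFrameFunctionalGroupsSequence. If private tags have vanished, re-export with them retained, checking the anonymization settings.

On Bruker, read each scan's method file and look for the saturation frequency list, whose name depends on the sequence. On Siemens, check the WIP parameters in the twix header, which may hold only a range and count or identify an external list. On other systems, check the saved protocol and any offset file the sequence loads. Divide values in Hz by the proton frequency in MHz to get ppm.

Match raw scans to DICOM series by scan number and acquisition time, then pair the offsets with images in acquisition order. Use acquisition times or temporal indices together with slice position, because filenames and instance numbers may have been reordered. Confirm that the image count equals slices times repetitions times offsets, including reference images and any saved dummy scans.

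Where the raw folder is missing, borrow the list from another post-upgrade scan with the same protocol and image count, and flag those offsets as inferred. Plot a Z-spectrum for every recovered series. Unsaturated references should be brightest, and the curve should be smooth with its minimum near zero. A reversed list can pass both checks, so also confirm that a known peak is on the correct side, such as amide at +3.5 ppm. Exclude any series that remains ambiguous.

One quick phantom scan with a deliberately asymmetric offset list will settle both ordering and sign on the new console. After that, save the offsets in a JSON file beside each series and have your script stop if the counts disagree.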